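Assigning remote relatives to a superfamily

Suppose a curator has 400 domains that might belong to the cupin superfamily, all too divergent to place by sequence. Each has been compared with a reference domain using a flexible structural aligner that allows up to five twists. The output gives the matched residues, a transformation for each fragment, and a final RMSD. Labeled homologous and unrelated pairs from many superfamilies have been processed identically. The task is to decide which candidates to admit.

Keep the residue matches, but recalculate RMSD from one rigid superposition of the original coordinates. Unrelated domains share short helices and hairpins, so moving fragments separately makes them fit well too. This hides the differences in overall arrangement that expose a false candidate, even when twists are capped or penalized.

Center each domain's N matched Cα positions to obtain column vectors aᵢ and bᵢ. Decompose H = Σ bᵢaᵢᵀ by singular value decomposition as USVᵀ, and set R = V diag(1, 1, det(VUᵀ)) Uᵀ. Then calculate RMSD = √(Σ‖aᵢ − Rbᵢ‖²/N), retaining every pair, since poor fits are evidence.

Admit candidates with low values of s = RMSD − mN. Choose m and the cutoff on the labeled pairs to reject the most negatives at the sensitivity required, and check performance on held-out superfamilies.

Two cautions apply. A real relative with a large hinge motion may score badly and deserves inspection. Also, these features have not been shown to distinguish homologs from unrelated proteins with the same fold, so seek further evidence in such cases.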